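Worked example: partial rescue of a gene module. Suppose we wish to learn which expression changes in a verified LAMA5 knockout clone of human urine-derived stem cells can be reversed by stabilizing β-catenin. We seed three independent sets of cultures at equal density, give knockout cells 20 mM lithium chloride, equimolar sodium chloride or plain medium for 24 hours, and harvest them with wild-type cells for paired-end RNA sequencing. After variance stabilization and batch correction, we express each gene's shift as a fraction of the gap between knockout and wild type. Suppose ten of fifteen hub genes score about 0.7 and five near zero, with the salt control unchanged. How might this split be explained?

Lithium stabilizes β-catenin indirectly, by inhibiting GSK3, so a score near zero is informative only if the treatment worked. Could the five genes simply reflect an ineffective dose? That is unlikely here. A concentration of 20 mM is well within the usual activating range, and β-catenin accumulates within hours, leaving most of the day for transcription to respond. More tellingly, ten genes in the same samples closed about 70% of the gap while sodium chloride did nothing. An ineffective treatment would have left all fifteen near zero. Direct targets such as AXIN2 can confirm pathway activation from the reads we already have.

The simplest explanation is therefore that the module has more than one regulatory input. Hub genes are grouped by correlated expression or network connections, and neither requires a shared regulator. The ten responsive genes behave as though LAMA5 loss affects them largely through reduced GSK3-regulated signalling, most plausibly through β-catenin, so that acting downstream bypasses much of the need for the laminin. They need not all be direct targets. Some may follow a recovery in proliferation, for example.

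The other five probably depend on something lithium does not restore. Laminins containing the α5 chain are adhesion ligands that signal through integrins to FAK, the cytoskeleton and YAP/TAZ, and stabilizing β-catenin does not replace the missing matrix. Some of these genes could also reflect a chromatin or differentiation state that takes longer than a day to reverse.

We would report a partial rescue, with ten hub genes substantially restored by lithium and five unresponsive over 24 hours. To assign the two branches, we could test whether β-catenin knockdown abolishes rescue of the ten, and whether plating on laminin-511 or laminin-521 restores the five.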